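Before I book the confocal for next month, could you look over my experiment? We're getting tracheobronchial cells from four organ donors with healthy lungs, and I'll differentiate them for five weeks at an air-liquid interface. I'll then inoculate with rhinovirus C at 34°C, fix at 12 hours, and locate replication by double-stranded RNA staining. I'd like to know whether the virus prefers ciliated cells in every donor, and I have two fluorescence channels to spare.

Spend those channels on FOXJ1 and acetylated α-tubulin, in mocks too. The virus replicates mainly in FOXJ1-positive cells in these cultures, yet only some display tufts, so a bare apex cannot rule out the ciliated lineage. Since that observation comes from imaging without quantification, and varies from lab to lab, check both markers in each donor's infected cells. Switch lineage markers if many tufted cells lack FOXJ1. You should find FOXJ1 in most infected cells, including untufted ones. If so, compare donors by FOXJ1 and list cilia separately.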